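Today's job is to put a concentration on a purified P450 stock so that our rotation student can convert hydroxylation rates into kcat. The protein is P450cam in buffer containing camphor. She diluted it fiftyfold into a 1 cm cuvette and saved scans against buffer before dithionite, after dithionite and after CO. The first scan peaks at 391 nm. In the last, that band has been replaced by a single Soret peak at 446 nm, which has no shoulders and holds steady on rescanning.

Can I use the ordinary CO difference calculation? It depends on all the folded enzyme reaching the ferrous CO state. That fails with CYP11B1, which dithionite reduces only partly even when substrate is saturating. The ferric remainder cannot bind CO and goes uncounted. For that protein I would replace substrate with Cymal-5, or quantify the substrate-bound ferric form at 393 nm.

Here I have P450cam, and the scans against buffer already answer the question. Any unreduced, camphor-bound enzyme would still show a band near 391 nm, and that band is gone. There is also no shoulder at 420 nm to suggest inactive protein, and the complex is stable. Conversion is complete, so the standard assay is the right one and I have no reason to add detergent.

I'll subtract the dithionite-only scan from the CO scan, take ΔA450 minus ΔA490, and divide by 0.091 to get the micromolar concentration in the cuvette. Multiplying by fifty gives the stock. She can then divide her maximal rate by the enzyme concentration in the reaction.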